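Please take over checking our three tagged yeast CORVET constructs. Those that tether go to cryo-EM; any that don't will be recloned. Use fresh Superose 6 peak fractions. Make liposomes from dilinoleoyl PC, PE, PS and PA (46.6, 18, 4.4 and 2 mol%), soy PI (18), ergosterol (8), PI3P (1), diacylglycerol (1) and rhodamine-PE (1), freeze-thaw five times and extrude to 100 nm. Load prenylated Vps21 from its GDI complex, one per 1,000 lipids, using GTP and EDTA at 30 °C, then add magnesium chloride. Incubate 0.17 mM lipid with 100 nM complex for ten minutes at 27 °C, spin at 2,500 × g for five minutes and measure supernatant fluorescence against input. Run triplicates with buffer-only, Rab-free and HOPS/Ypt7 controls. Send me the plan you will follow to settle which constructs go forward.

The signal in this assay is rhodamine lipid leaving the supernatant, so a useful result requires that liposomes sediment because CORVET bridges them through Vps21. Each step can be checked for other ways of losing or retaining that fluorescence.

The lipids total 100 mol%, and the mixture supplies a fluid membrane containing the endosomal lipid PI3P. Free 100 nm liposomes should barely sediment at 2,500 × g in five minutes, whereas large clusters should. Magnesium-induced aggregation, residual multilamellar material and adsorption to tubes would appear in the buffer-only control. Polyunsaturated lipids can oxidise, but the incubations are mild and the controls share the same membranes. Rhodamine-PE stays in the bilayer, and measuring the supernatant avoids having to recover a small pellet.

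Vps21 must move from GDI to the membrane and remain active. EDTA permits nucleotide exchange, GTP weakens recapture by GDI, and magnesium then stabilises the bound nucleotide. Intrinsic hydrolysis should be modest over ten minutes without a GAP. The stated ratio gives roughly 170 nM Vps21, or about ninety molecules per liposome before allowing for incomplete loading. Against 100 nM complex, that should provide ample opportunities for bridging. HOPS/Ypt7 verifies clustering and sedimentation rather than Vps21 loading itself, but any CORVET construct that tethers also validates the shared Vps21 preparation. A shared failure could also come from the membrane, so does 1 mol% PI3P suffice? General principles cannot say. The few experimental data on yeast CORVET suggest that it tethers poorly at that level and efficiently at about 10 mol%, although the threshold may shift with curvature or Rab density. Even high PI3P fails in palmitoyl-oleoyl lipids or plain PC/PE. HOPS tolerates varied compositions, so its success would not prevent needless recloning.

I will therefore use 10 mol% PI3P and 37.6 mol% PC, keeping the remaining dilinoleoyl mixture and procedure unchanged. Constructs showing Rab-dependent tethering go to cryo-EM, and a negative is recloned only when another construct succeeds on the same batch.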